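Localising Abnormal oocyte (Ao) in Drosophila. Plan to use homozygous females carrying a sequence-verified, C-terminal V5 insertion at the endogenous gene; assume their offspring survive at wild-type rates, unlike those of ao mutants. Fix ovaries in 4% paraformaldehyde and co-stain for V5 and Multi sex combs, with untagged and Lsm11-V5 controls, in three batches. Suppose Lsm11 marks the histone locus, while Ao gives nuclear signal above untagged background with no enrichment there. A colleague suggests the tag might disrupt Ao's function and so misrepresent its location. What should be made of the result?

The females are homozygous for the insertion, so Ao-V5 is their only source of Ao, and their offspring survive normally. Loss of ao causes maternal-effect lethality, which makes that survival a direct test of the protein's function in the tissue being stained. If the tag kept Ao away from a site where it was needed for this role, the females should resemble mutants. They do not. The tag would have to abolish histone locus enrichment while sparing the gene's defining function, and nothing here suggests that a small epitope at the endogenous locus has done so.

The controls support the staining too. Lsm11-V5 shows that this fixation and antibody can reveal a tagged protein at the histone locus body, and signal above the untagged background shows that Ao-V5 is being detected.

Take the result at face value: functional Ao is nuclear in the ovary and is not detectably enriched at histone locus bodies marked by Multi sex combs. Staining cannot exclude brief or low-level contact, but it argues against Ao being a concentrated component of those bodies.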